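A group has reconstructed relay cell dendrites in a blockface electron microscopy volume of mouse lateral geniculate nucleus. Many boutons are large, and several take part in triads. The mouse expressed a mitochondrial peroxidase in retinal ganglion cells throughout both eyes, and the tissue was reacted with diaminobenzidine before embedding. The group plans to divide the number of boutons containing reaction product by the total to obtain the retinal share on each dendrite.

Contrast in these images has two sources. Heavy metals stain membranes generally, while the peroxidase deposits a dense product in the mitochondria of cells that express it.

With metal staining alone, retinal origin would have to be inferred from pale mitochondria. Interneuron dendritic terminals, known as F2 boutons, can be equally large and can have pale or ambiguous mitochondria. A pale count could then be inflated, and each candidate would need checking for incoming synapses or an interneuron parent. Reports of that resemblance are mixed, so anyone using unlabeled tissue should measure it in their own stack.

Here, however, the enzyme is expressed in retinal ganglion cells. Geniculate interneurons do not make it, so an F2 bouton gains no label however large it is. It follows that labeled boutons are retinal, including those in triads, and the planned count is right without additional screening.

1. List every bouton that synapses on each reconstructed dendrite, regardless of size. Call this total N.
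2. Follow each bouton through consecutive sections, and record whether its mitochondria contain reaction product.
3. Keep boutons without mitochondria in N, and read the label from mitochondria in their parent axons.
4. Let R be the number identified as labeled, and U the number whose label cannot be read, such as boutons cut off by the edge of the volume.
5. Report R/N, extending it to (R+U)/N if any are unreadable. This range covers classification uncertainty only.
6. Give the fractions by branch order and dendrite type, separating triad-bearing, X-like dendrites from Y-like ones, because their retinal shares can differ.

As with any marker, the count describes the terminals that carry it, so the routine confirmation of expression coverage and reaction depth applies. The group can go ahead with its calculation.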